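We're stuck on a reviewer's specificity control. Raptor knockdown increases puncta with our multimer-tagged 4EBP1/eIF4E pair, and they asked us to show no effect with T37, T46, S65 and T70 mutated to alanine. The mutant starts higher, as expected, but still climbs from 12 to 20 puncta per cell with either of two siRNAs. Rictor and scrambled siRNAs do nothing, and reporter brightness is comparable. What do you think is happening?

Most likely your 4A mutant still responds to mTORC1. In these multimerized reporters, it can gain puncta on inhibition, probably through other 4EBP1 sites that mTORC1 regulates directly or indirectly. Two concordant siRNAs make an off-target effect unlikely.

This may not hold in every system, so treat 4A and wild type with vehicle or 50 nM Torin1 for about 12 hours, comparing at matched brightness. If 4A climbs, change all its remaining serines and threonines to alanine. Replacing the RAIP motif (residues 13 to 16) with alanines is a less established alternative. Accept either control only if it scores equally high with and without Torin1, then repeat the knockdown.

If only knockdown raises puncta, suspect slow adaptation or Raptor holding the reporter and hindering assembly. Add the TOS mutation F114A to 4A, where losing the response would support binding. If even the all-alanine version responds, endogenous 4EBPs may be changing eIF4E availability, so deplete 4EBP1/2 with siRNAs that spare the reporter. In parallel, stain for DDX6 and G3BP1, since P-bodies and stress granules recruit eIF4E, and run the nonbinding Y54A/L59A mutant, which should stay diffuse.

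For the reviewer, show the residual increase beside the wild-type response, explain why 4A need not be flat, and add the validated constitutive control. Use the nonbinding mutant to establish interaction specificity. Measure the fraction of fluorescence in puncta too, since counts can rise just because droplets are smaller.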